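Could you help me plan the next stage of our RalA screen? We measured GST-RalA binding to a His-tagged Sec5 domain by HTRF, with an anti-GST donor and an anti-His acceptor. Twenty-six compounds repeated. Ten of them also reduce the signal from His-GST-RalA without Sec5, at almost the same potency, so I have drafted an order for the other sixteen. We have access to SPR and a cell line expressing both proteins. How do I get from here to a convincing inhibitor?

Put those ten back on the order and test all twenty-six against His-tagged GST before discarding any. Your counter-screen contains RalA, so it can respond to real RalA binders. One plausible, unproven explanation is that GST dimerisation lets signal pass between molecules whose association a ligand alters. Matching potencies do not establish an artefact, since one binding event could drive both curves.

1. Match the controls. Titrate His-GST-RalA until its signal equals that of the primary assay. Use His-GST at the same concentration, with identical antibodies and buffer, so that GST dimerisation is comparable.

2. Collect dose responses in all three assays. Compute R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Examine the 620 nm readings separately for quenching or fluorescence.

3. Sort using both controls. Drop compounds that inhibit His-GST at concentrations comparable to the primary assay. Treat those that inhibit His-GST-RalA but spare His-GST as candidate RalA binders. Keep those flat in both, with their binding site unassigned. Hold any compound whose His-GST curve is missing until you have it.

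4. Measure binding by SPR using RalA without GST. Include both retained groups, since a clean counter-screen does not show that your sixteen bind RalA.

5. Co-immunoprecipitate the endogenous RalA–Sec5 complex with and without compound, normalising to recovered bait so that poor recovery is not mistaken for disruption. Then test RalA activity in your cells.

The evidence behind this pattern is slight, so I cannot predict how many of the ten will hold up. Compounds that aggregate or denature RalA could behave identically. Watch solubility, allow for dissociation constants several-fold or more above the counter-screen EC50s, and remember that a binder may still fail in cells.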